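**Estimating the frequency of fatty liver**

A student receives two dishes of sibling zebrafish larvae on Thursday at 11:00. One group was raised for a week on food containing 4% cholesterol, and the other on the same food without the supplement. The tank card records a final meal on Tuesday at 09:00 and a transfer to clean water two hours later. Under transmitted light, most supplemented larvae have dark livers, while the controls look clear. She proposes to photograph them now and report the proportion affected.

Counts of dark livers run low when larvae have eaten within the past day or so, because cholesterol-induced opacity takes about two days without food to become consistent. According to the card, these larvae have already spent 48 hours in food-free water. The student should therefore go ahead as proposed. Further waiting has no established benefit, and prolonged starvation can produce fatty liver on its own.

She anesthetizes the larvae and photographs both groups with the same illumination, exposure and white balance. For each diet, she divides the number with dark livers by the number examined. She also divides each liver's mean gray value by that of the neighboring muscle, which gives a ratio that falls as the liver darkens. Staining a subset with Oil Red O checks that the darkness reflects lipid.

Because the controls remained clear on the same schedule, she can attribute the difference to the diet. She reports the proportions as fasting-associated steatosis at 48 hours, drawing no conclusion about inflammation or fibrosis.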